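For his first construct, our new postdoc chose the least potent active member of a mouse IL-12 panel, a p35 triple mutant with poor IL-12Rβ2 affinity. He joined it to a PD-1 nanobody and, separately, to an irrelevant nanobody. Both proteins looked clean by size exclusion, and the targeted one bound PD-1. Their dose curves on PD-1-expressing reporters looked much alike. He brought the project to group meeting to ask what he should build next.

Most people would try a longer linker or a tighter nanobody. Neither is likely to help if the cytokine already attaches to cells unaided. With p40 intact, this mutant may dock on IL-12Rβ1 normally and stall at recruiting IL-12Rβ2, leaving extra anchoring with little to fix.

He should revisit the payload first. Using a common tag and no nanobody, he can compare the panel with wild type by flow cytometry on cells bearing both chains. A series from 10 pM to 1 µM is a reasonable start, provided wild type plateaus. Receptor-negative cells give the background to subtract, and activated T cells provide confirmation.

If the triple mutant stains normally, he should replace it with one that scarcely stains but still signals at high doses, most plausibly a p40 interface mutant. Because this explanation is inferred from limited evidence, he should rebuild both fusions and measure EC50(irrelevant) / EC50(targeted). Real rescue will exceed one clearly, require PD-1, and diminish with free blocking nanobody.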